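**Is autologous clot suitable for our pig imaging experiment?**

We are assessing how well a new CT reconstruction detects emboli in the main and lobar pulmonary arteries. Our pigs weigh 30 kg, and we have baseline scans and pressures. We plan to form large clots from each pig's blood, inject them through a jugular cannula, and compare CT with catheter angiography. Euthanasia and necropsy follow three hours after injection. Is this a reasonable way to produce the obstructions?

**Best answer:** Yes, go ahead with autologous clot.

The material becomes a problem when obstruction and severe hypertension must persist for weeks, because pigs dissolve injected clot. That is when people turn to repeated embolization with 15 cm silk strands. Your experiment finishes in three hours, so large clots should still be present. Fresh thrombus is also exactly what you want the scanner to detect, and silk would be a less realistic target.

Let the blood clot without anticoagulant in tubing, cut pieces large enough to lodge in the vessels of interest, and deliver them gradually through a wide cannula under anesthesia. Watch pulmonary pressure, systemic pressure, oxygenation and cardiac output between injections. Stop when you have enough targets or if the circulation begins to deteriorate, since acute embolism can overwhelm the right ventricle.

Acquire the CT and reference angiogram close together, because clots can fragment or move. Have the readers score each artery without seeing the reference, then open the pulmonary tree at necropsy and record where the clots lie.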